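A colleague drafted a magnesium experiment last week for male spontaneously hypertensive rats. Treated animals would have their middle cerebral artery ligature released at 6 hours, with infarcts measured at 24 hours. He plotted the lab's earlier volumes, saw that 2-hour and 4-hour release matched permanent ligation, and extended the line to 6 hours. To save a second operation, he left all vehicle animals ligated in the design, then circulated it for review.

Add vehicle rats released at 6 hours, and test magnesium against them. Extending the line assumes that permanent ligation causes the largest possible infarct. Yet returning blood can begin doing damage hours after it has stopped helping. In this model, budget for late-release infarcts about half again as large as permanent ones. Magnesium could then shrink them by a third and appear useless in his design.

Keep the permanent group as well. The overshoot has limited support and is not seen in every laboratory, so he should confirm it in a pilot.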